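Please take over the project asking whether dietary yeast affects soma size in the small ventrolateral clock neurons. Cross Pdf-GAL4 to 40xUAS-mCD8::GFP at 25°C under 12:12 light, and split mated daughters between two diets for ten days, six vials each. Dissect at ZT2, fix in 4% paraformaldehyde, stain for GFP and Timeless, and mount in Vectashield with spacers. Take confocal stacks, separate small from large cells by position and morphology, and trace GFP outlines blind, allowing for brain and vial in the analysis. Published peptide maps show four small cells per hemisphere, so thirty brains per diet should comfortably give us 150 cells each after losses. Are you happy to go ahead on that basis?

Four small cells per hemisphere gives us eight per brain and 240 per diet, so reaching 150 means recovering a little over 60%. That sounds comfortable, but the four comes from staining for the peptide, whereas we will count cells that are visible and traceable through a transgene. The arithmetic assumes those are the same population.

When does that assumption fail? A peptide driver can capture only part of its gene's regulation, so it may be bright in one brain region and undetectable in other cells that contain the peptide. Planning from the map can then greatly overestimate the yield, and a strong reporter may not rescue it. What matters is whether this particular driver is known to label these particular cells.

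Here it is. Pdf-GAL4 is the standard driver for these neurons and reliably labels the four PDF-positive small cells per hemisphere in females as well as males. With antibody-stained membrane GFP they should be easy to find. Our losses should come mainly from torn tissue and overlapping somata, and we can afford to lose 90 cells per diet. Both diets share the genotype and dissection time, spacers limit flattening, and blind tracing with brain and vial in the analysis protects the comparison.

Timeless will probably be faint at ZT2 because light triggers its degradation. We identify cells by position and morphology and trace them in GFP, so that does not threaten the measurement, though anti-PDF would be a more useful counterstain. I am happy to go ahead with this cross and thirty brains per diet, making only that antibody swap.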